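What an assay measures can survive a treatment that wrecks the specimen in other ways. Brief formalin fixation kills rat eye tissue and might be expected to wash drugs out. Pigmented eyes can nevertheless retain most of the drug for analysis, although the reason is unsettled.

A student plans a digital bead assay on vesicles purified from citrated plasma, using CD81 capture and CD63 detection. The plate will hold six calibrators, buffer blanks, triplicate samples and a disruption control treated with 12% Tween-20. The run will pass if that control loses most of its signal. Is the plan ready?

The pass rule treats loss of integrity as loss of the measured feature, though the two often part company.

| Role | Eye | Vesicle assay |
|---|---|---|
| Treatment | Formalin | Tween-20 |
| What is damaged | Living tissue | Whole vesicles |
| What can persist | Drug | Membrane with both markers |

A good run could therefore fail.

The control needs replacing. Beyond anything the eye predicts, Tween-20 can increase this signal, approaching threefold at 15%, probably by creating more countable fragments. Evidence is limited, but favours sonication alone for about 20 minutes. The student should keep matched aliquots cool, try 0, 5, 10, 20 and 30 minutes, and select the first time on the plateau near the blank.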